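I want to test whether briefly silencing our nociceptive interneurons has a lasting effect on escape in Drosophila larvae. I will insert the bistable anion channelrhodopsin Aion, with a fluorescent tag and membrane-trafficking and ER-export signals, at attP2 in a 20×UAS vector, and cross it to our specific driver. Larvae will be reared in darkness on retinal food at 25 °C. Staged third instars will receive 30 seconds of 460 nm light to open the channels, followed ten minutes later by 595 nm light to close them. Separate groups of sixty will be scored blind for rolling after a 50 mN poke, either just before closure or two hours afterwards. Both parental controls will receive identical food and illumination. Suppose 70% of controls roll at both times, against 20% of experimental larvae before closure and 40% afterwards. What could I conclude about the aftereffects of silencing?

With sixty larvae per group, the gap between 70% and 40% is more than three standard errors, so chance is an unlikely explanation, and blind scoring protects you from seeing what you hope for. The parental controls receive the same retinal and light, which accounts for general effects of diet, illumination and either insertion alone. Because you poke separate groups, the later animals cannot have habituated to an earlier test.

What would the experimental larvae do if you never opened the channels? Neither parent answers that, because only their combined transgenes drive strong expression of Aion. A 20×UAS construct can load these neurons with membrane protein through much of development. The trafficking signals should reduce its retention inside the cell, but they do not guarantee healthy neurons, and rearing in darkness prevents neither the burden of expression nor any leak through unlit channels.

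Suppose that burden lowers rolling to 40% on its own. Blue light would take it down to 20%, orange light would close the channels, and the larvae would recover completely to 40%. You would get exactly your proposed numbers with no aftereffect at all. If their starting level is instead 70%, the same numbers show a substantial lasting deficit. The rise from 20% to 40% suggests that something reverses, but cannot tell you whether recovery is complete. Incomplete closure could also leave a deficit, although that only needs explaining once you know there is one.

I see no sound way to choose between those baselines from these data, so you could conclude that the larvae roll less than their parental controls, but nothing yet about aftereffects. Add retinal-fed siblings of the experimental genotype that receive the orange light but no blue, and score them at both times, handling all groups under light too red to open Aion. If they roll near 40%, read your result as recovery. If they roll near 70%, you have good evidence that the treatment leaves a deficit two hours later.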